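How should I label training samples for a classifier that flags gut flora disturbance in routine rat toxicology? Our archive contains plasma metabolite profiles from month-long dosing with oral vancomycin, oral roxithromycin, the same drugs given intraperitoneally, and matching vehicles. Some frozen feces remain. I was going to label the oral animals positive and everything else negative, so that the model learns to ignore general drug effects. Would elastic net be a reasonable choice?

A model trained on those labels could learn to discard real signs of disturbance and pass compounds it should flag. Repeated intraperitoneal vancomycin or roxithromycin can lower secondary bile acids and hippuric acid, typically less than oral dosing does. Your injected negatives may be mild positives, even though vancomycin is cleared mainly by the kidneys.

Audit the labels first. Express each measurement as log10(value / concurrent control median), fit treatment and day with a random animal effect, and contrast every arm with its vehicle. Apply Ward clustering to the t-values of responsive metabolites. Remove from the negative class any injected arm that joins the oral arms and shows repeated falls in several secondary bile acids. Plasma resemblance is only indirect evidence, so assay and sequence the feces before relabeling it positive.

Among your features, raised taurine-conjugated primary bile acids point more selectively to gut exposure, but can miss injected vancomycin. Hippuric acid falls across routes and also depends on host glycine conjugation and kidney function. Once the labels are settled, elastic net is reasonable.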